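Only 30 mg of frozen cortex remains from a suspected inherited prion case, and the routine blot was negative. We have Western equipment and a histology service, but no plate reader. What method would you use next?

I'd sequence the whole PRNP coding region, including codon 129 and sizing of the octapeptide repeats. That directly tests for inherited disease, and some forms, particularly fatal familial insomnia and certain Gerstmann-Sträussler-Scheinker (GSS) variants, can be negative on a routine cortical blot. Use stored blood or DNA if available. Otherwise, 5 to 10 mg of cortex is enough. Confirm consent and arrange genetic counselling, as the result affects relatives.

Meanwhile, request PrP immunohistochemistry on any fixed blocks, especially thalamus and cerebellum, and look for neuronal loss in the thalamus and inferior olives. This costs no frozen tissue, but warn the service so that they use prion precautions.

Hold the remaining cortex until you have the genotype. For a GSS mutation, blot after gentler digestion, around 5 to 20 µg/ml proteinase K, using a Tricine gel, 0.2 µm membrane and 3F4. The 6 to 8 kDa fragment is easily lost, and C-terminal antibodies miss it. If you expect scant conventional PrP, as with D178N, concentrate 100 µl of 10% homogenate with sodium phosphotungstate first. Process a negative brain alongside either.

Keep about 5 mg to send to a reference laboratory for RT-QuIC if things remain unclear, bearing in mind that some inherited forms seed poorly.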